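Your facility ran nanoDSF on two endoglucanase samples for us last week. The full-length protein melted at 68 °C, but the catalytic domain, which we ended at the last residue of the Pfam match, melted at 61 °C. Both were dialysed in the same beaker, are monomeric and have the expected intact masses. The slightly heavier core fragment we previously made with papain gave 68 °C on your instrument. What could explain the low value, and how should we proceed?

Most likely your construct ends too early. Pfam matches often stop short of the structural domain, so you may have removed a terminal helix, strand or disulfide partner. The heavier papain core melting at 68 °C suggests that it keeps this segment and that the rest of the protein isn't needed for stability.

I'd map the papain fragment by matching its intact mass to your sequence, deglycosylating first if necessary. Confirm the ends by peptide mapping or N-terminal sequencing, since the extra residues could also be at the N-terminus. Meanwhile, inspect an AlphaFold model or a homologue's structure for residues beyond your boundaries that pack against the domain, especially cysteines.

Then reclone with the papain boundaries, plus a version about five residues longer. If you can't map the fragment, try C-terminal extensions of roughly 10, 20 and 30 residues, ending outside predicted secondary structure. Keep any tag cleavable.

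Send the new proteins with the full-length and short constructs, dialysed together and at about 0.5 mg/mL. A return to 68 °C would confirm the explanation. If the exact papain boundaries still melt low, check for differences in disulfides or glycosylation, particularly if the expression host changed. Papain digestion remains a good way to make stable core in the meantime.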